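In electroporation of living mouse muscle, injecting DNA in isotonic sucrose lowers local conductance, but only briefly. It is unsafe to assume that a large bolus keeps conductance low while you wait for the DNA to spread. About 40% of the drop is gone after one minute, and all of it by five. At constant current, waiting also lowers expression, although delayed pulses still work far better than injection alone.

Pulse immediately after injecting, and expect about twice the expression you would get after a one-minute wait. A workable setup uses an injection needle carrying two 2 mm electrodes separated by 1 mm, loaded with DNA at 2 µg/µL in 10% sucrose. Saline raises conductance instead of lowering it. Set the stimulator beforehand to five 4 ms square pulses at 50 mA, with a 120 V limit. In the anesthetized mouse, insert the needle until the first electrode is through the fascia. Inject 50 µL, advance the final 2 mm to center the electrodes in the bolus, and pulse at once. Record the voltage and calculate conductance as G = I/V.

At fixed geometry, the electric field scales with voltage. As conductance recovers, the same current produces a lower voltage and a weaker field. This is a likely explanation for the lost expression, although DNA may also disperse or degrade during the wait. Immediate pulsing works either way.

If your system differs, measure conductance at fixed current at baseline and at 0, 1 and 5 minutes after injection, using separate muscles. A rebound calls for immediate pulsing, a sustained drop calls for comparing expression before allowing a delay, and no drop calls for checking placement, leakage and salt in the DNA solution.

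When a delay is unavoidable, measure conductance at that delay, then try raising the current to restore the voltage. This adds charge and heating and may not restore expression.

The timing effect is established for a luciferase DNA reporter in mouse gastrocnemius with the setup above. Delays are untested with other tissues, species, volumes, carriers and electrode layouts, and with mRNA, constant voltage or capacitor discharge, so treat timing as a variable to control there too. By default, have the stimulator ready before the needle goes in, and pulse immediately after injecting.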